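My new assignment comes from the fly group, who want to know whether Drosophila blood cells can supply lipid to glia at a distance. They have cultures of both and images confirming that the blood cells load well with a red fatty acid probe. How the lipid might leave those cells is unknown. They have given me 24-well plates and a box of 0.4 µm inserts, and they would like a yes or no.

Inserts alone could give me a trustworthy yes, but an ambiguous no. Lipid packaged in big vesicles or shed droplets might never get through the pores. I therefore want a route with no membrane in the very first run.

After labeling and washing, I'll let the blood cells condition dye-free medium for about a day. Five minutes at 300 × g should remove them, which I'll verify by microscopy. The medium then goes onto glia fresh and unfiltered, floating lipid included, at about 500 µL per well. Neighboring wells get inserts at matching cell ratios, the final donor wash, or the same medium filtered at 0.4 µm. I'll look for internal label by confocal microscopy at 6 and 24 hours.

Uptake above the wash control by either route means yes. Uptake from unfiltered medium alone also hints at a bulky carrier, provided albumin-bound probe doesn't simply stick to the filter. Support for that idea is slim and may not extend to flies, so I'd isolate and image the particles. If everything stays dark, I'll try direct co-culture.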